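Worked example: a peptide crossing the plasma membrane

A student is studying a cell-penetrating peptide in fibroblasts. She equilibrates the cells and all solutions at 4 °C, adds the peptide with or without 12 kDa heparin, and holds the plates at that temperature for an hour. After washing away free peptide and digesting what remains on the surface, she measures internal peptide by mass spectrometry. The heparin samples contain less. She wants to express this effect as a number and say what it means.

Long heparin chains can either keep a cationic peptide away from cells or, when peptide exceeds their binding sites, assemble it into large aggregates. Those aggregates can raise uptake severalfold, apparently because cells endocytose them. For this reason, a low heparin dose at 37 °C cannot be assumed to act as a blocker.

The student's incubation took place entirely at 4 °C, where endocytosis is shut down. Any aggregates that formed had no such route inward. The entry that persists in the cold is direct translocation, which appears to require heparan sulfate anchored in the membrane, and soluble heparin is expected to reduce it. The standard calculation therefore applies.

She normalises each measurement to cell number and computes:

Percent inhibition = 100 × (1 − uptake with heparin / uptake without heparin)

Both terms come from her cold plates, as they should, since cooling lowers uptake by itself. She reports the mean and its uncertainty across independent experiments, and concludes that soluble heparin competes with the cells for the peptide at 4 °C.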